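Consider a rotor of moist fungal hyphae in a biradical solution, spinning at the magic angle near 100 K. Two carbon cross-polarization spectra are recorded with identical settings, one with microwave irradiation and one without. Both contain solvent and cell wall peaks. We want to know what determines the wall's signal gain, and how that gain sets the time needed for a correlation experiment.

Polarization starts on the radical's electrons, passes to nearby protons and spreads only a limited distance before relaxing. Each component's enhancement, ε = I(on)/I(off), therefore depends on its access to radical. Solvent has ready access, while dense, partly hydrophobic wall polymers may have almost none. This is the likely reason that stirred hyphae can stay at ε ≈ 1 regardless of mixing time.

After N scans, signal is proportional to εN and noise to √N. The time needed for a fixed signal-to-noise ratio thus scales as 1/ε². Raising wall enhancement from 1 to around 30 shortens it about 900-fold, so penetration outweighs quick or gentle handling.

That access has to be supplied mechanically. Grind about 5 mg of washed mycelium for 10–15 minutes in 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume) before packing.

Since ε is local, evaluate it on the wall's anomeric peaks at 99–105 ppm. Roughly 30, with a 3–5 second buildup, indicates good distribution, whereas enhancement confined to solvent calls for regrinding. These benchmarks have limited support across fungi, so calculate acquisition times from your own measurement.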